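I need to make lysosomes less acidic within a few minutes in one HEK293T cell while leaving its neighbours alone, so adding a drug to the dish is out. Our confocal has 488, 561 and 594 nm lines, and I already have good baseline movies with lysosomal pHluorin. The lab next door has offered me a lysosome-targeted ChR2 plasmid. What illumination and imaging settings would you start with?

Ask for lysosomal NpHR3.0 instead. ChR2 looks suitable because it passes protons, but in these cells it makes lysosomes more acidic unless V-ATPase is blocked. One unproven explanation is that escaping cations ease the voltage opposing the pump, so pumping outruns the leak. NpHR3.0, a light-driven chloride pump, raises pH with no inhibitor.

1. Coexpress mCherry-tagged lysosomal NpHR3.0 with your pHluorin.
2. Record a baseline using dim 488 nm light.
3. Illuminate your chosen cell at 594 nm while continuing to image. Its lysosomes should brighten progressively over one to three minutes.
4. Subtract background and divide each reading by the prestimulation value to obtain F/F0. A value above 1 indicates higher pH.
5. Illuminate cells expressing only mCherry and the reporter identically. Settle on the lowest power that gives a clear opsin response while these controls stay flat.

Follow an unstimulated neighbour too, to check for stray light. The evidence for these directions is limited to one cell line, so verify the rise in your first dishes, and calibrate before quoting pH units.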